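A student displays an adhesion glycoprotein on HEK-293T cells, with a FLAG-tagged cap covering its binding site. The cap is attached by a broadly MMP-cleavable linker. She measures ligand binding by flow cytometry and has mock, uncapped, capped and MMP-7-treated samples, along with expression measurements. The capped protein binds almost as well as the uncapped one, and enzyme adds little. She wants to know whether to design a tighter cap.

**1. Do these data show that the cap is weak?**

No. HEK-293T makes MMP-2, -11, -15, -16 and -17, so the culture itself can remove a good cap and give nearly full binding. She should substitute an equally long linker cut by 3C, a protease absent from these cells. If both versions bind without enzyme, the cap needs work. If only the MMP version binds, host cleavage is the likely cause.

**2. If the cells are responsible, how can she keep the protein fully capped?**

She should remove all five MMP genes, because this can eliminate background that persists under marimastat. Unless she can obtain such a line, she must allow several weeks or more to electroporate Cas9 with three guides per gene, sort single cells, and sequence all five loci in each candidate. The chosen clone should match parental cells in producing uncapped protein. She then transfects at about 70% confluence, changes to Opti-MEM at 24 hours, and collects at 48 hours. Any partner cells in the readout should also be knockouts.

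As a stopgap, she can titrate marimastat starting at transfection, select the lowest nontoxic dose where background levels off, and wash it away just before a brief digestion. Masking will probably remain incomplete, and she cannot count on GM6001 to improve it.

**3. What would demonstrate success?**

Using binding normalized to expression, she calculates (undigested − mock)/(uncapped − mock). This leak should equal that of the 3C construct, and MMP-7 should raise binding to about the uncapped level. On a western blot, a smaller band lacking FLAG in undigested material means cutting continues.

She needs both checks because the evidence is slim and experience elsewhere is mixed. Even success would not identify the responsible MMP or prove that every deletion was necessary.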